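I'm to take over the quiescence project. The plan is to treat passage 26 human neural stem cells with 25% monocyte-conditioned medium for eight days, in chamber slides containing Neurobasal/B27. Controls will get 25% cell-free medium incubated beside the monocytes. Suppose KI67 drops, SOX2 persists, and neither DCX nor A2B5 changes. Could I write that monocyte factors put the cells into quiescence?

Most people would ask whether the medium simply deteriorates in the incubator, but the control medium will have sat there just as long.

What bothers me more is that I'd be defining a state by something the cells fail to do, without knowing whether they could do it in these wells. Responsiveness depends partly on what cells are kept in and how long they have been grown, and it can be lost for one outcome alone. Cells receiving a signal to differentiate might then just slow down.

My evidence for quiescence would be exactly that: less KI67, with no neuronal or glial gain. I could end up calling a differentiation signal a resting signal. SOX2 wouldn't help, since poorly responsive cultures keep it too.

Both of my conditions are doubtful. Neurobasal/B27 can mask differentiation in response to monocyte medium while leaving the fall in proliferation, and by passage 26 the glial response may be gone. Nobody knows why, and this rests on one line, so I need to check ours.

I'll use cells below passage 10 and split one conditioned batch between Neurobasal and KnockOut DMEM/F-12, each with 2% B27, matched controls and a known inducer. Until then, I'll report any flat markers as specific to that medium and passage, with masking possible.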